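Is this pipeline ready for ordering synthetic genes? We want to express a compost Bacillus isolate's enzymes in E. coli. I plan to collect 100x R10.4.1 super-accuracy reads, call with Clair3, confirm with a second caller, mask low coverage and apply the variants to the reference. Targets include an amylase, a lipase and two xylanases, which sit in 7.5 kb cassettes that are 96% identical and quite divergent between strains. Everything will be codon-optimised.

Your pipeline fills in the reference wherever the caller says nothing, including in regions that can be mistaken for each other. A caller can be silent because the evidence agrees or because it conflicts. Long, similar sequences carrying many variants invite conflict, as reads from one get stacked on the other and contradict its true bases.

For the xylanase cassettes, some SNPs could be called correctly while their neighbours are dropped. The coverage mask won't catch an even trade of reads, and most second callers make the same omission. You could pay for a patchwork of isolate and reference sequence, then attribute its activity to an enzyme your organism never made.

Hold the xylanase order, because good depth without a call doesn't confirm the reference base in a variant-dense repeat. Align the reference to itself with `nucmer --maxmatch --nosimplify`, then use `show-coords -rTH -I 60`, discarding self-matches, to find the repeat boundaries. Within them, look for base mixtures clearly above those in single-copy genes. Make Medaka your second caller, with the matching basecaller model. It can rescue these variants, though how reliably is unknown. Finally, reconstruct each cassette from reads extending well beyond those boundaries, or from a spanning assembly. The mixtures should disappear. If they do, order from those sequences, and if they persist, investigate an extra copy or a mixed culture first.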